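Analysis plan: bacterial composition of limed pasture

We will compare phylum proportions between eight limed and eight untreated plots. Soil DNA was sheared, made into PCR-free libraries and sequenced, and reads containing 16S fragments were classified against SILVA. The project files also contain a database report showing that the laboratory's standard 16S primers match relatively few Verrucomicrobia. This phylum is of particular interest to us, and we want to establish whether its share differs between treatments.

When 16S primers amplify a community, templates compete, and a phylum with poor predicted coverage can finish either above or below its true share. Establishing which requires group-specific qPCR on the same extracts. These libraries, however, were made without PCR, so the primers in the report never touched the sequenced DNA and their coverage has no bearing on it.

We will therefore calculate each phylum's fraction of bacterial 16S reads and compare treatments as usual, with plots as replicates. Verrucomicrobia will be analyzed like every other phylum, without primer validation or adjustment.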